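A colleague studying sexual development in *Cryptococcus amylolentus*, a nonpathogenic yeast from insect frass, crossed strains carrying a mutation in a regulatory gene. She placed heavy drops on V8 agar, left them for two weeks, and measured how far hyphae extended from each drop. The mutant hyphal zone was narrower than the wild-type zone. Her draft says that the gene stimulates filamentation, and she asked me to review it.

I advised holding that claim. In *C. neoformans*, losing a repressor can produce filaments within roughly 8 hours but a thinner fringe later, so her measurement could point backwards. She should spread dilute mixtures, equal in cell number, over V8-coated slides and watch the uncrowded interior, beginning before wild type filaments. If the mutant starts sooner and has more filaments per microcolony there, the gene is a repressor. Reports are inconsistent even for *C. neoformans*, so she should establish her species' timing and compare slides with drops directly.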